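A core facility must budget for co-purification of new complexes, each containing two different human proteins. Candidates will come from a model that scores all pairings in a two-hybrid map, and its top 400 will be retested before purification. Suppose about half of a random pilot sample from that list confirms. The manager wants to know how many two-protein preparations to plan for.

A hasty budget would allow for 200 preparations, counting every confirmed pair as two different proteins. Yet a successful predictor on a human two-hybrid map can return almost entirely self-pairs.

Let K be the list length, f its self-pair fraction, and a and b the confirmation rates of self-pairs and other pairs. Adding the two contributions gives expected confirmations of Kfa + K(1 − f)b. Only the second term supplies the complexes wanted. If f were 0.95, there would be just 20 eligible candidates, even if all confirmed. The pooled rate, fa + (1 − f)b, would say almost nothing about b.

So count f first. If it is substantial, compare the available models separately on self-pairs and other pairs, then select a new top 400 with self-pairs and training pairs excluded. Its yield could be low or high, so assay a random sample alongside positive and random references. Estimate its rate as positives/(positives + negatives). Assuming that sample represents the new list, budget for 400 times that rate, with a confidence interval.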